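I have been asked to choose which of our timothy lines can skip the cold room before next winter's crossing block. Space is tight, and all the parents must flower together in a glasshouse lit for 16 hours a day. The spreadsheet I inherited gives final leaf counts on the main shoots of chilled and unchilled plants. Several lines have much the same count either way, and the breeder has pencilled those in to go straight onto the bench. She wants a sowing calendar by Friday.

I should keep every parent's cold treatment until I have seen that line head without it. Timothy often makes the same number of leaves even when chilling brings heading weeks forward or is essential, so these lines remain undetermined. I will compare chilled and unchilled plants at 16 hours for about 100 days, recording heading dates, non-heading plants, and vegetative, elongating and generative tillers. Only lines heading equally quickly and completely can skip the cold without upsetting the calendar. A 20-hour shortcut could mislead me, because northern types can flower unchilled there yet need cold under our lamps.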